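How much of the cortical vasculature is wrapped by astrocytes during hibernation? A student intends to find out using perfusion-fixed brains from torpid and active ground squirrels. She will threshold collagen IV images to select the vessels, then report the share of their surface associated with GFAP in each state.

A segment enters this ratio only if it passes the collagen threshold. The result therefore describes stained vessels alone. In perfusion-fixed adult rat cortex, collagen IV is very often faint or undetectable along GFAP-rich segments, even following pepsin.

Whether squirrels share this pattern is unsettled, so begin by comparing collagen IV with a continuous endothelial marker in both states. Where it breaks, try an independent outline. Mouse tissue shows why substitutes need vetting: tomato lectin misses vessels, and fluorescent gelatin perfusion lowers GFAP-positive area. Adopt a label once it proves unbroken and leaves squirrel GFAP staining intact.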